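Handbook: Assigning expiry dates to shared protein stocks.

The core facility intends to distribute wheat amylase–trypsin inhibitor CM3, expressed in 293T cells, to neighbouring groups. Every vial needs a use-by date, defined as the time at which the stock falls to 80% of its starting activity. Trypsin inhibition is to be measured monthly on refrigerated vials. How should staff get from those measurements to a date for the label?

1. Titrate fresh CM3 beside native wheat inhibitor, with buffer and mock-purification controls. This CM3 inhibits neither commercial trypsin nor α-amylase, so expect no starting activity from which to calculate 80%.
2. Keep trypsin if your CM3 does inhibit. If only the native preparation does, check for helix by circular dichroism, since misfolded stock should not be distributed.
3. If it is helical, try α-glucosidase, which this CM3 inhibits, including a known inhibitor as a control.
4. Confirm dose dependence and weaker inhibition after deliberate damage, since expiry dating must detect deterioration. Then start monthly readings and date the 80% crossing.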